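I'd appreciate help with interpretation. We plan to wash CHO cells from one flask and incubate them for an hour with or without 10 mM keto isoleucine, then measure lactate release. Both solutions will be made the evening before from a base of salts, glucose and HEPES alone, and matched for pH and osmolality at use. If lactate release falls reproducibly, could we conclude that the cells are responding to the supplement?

The usual objection would be acidification, but you are matching pH.

The overnight wait caught my eye, because ingredients stored together can react, leaving the treated solution short of something that the control still has. In complete culture medium, keto isoleucine can deplete riboflavin before cells are added. Since that vitamin supports respiration, its loss could shift metabolism and be mistaken for a direct action of the keto acid.

For that to happen, there must be riboflavin in the bottle to lose. Your base holds only salts, glucose and HEPES, so neither group is supplied with any, and both start with the same internal stores from the same flask.

Go ahead with your two solutions as planned. A reproducible fall, expressed per viable cell, would support the conclusion that adding keto isoleucine lowers lactate release under these conditions.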